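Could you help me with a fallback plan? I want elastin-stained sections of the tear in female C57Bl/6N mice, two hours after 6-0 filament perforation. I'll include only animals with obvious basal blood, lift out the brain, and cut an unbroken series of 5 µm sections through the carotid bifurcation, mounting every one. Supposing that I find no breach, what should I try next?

Most people would fear that the hole had slipped between sampled levels, but you are mounting every section.

What remains is that your block is chosen from the intended route of a tip you can't see. Something rigid pushed along a pliable channel may fail to take a corner and pierce it there, and no amount of careful sectioning farther along will reveal that.

Your corner is in the internal carotid artery, just after it enters the skull. Lifting out the brain may leave that part behind, and you could end up blaming the stain for a tear that never reached the cassette.

In C57Bl/6 mice, most punctures appear to lie in this proximal segment, probably because of the bend. Some lie farther on, and strain or filament size probably shifts the pattern, so take the whole intracranial artery. Ease the brain back until you can see the carotid canal, and cut flush with its inner opening. Keep everything through the bifurcation, with short lengths of the middle and anterior cerebral arteries. Section from the canal end, looking for a gap flanked by intact wall. If there is none, inspect the stump, and if that keeps happening, consider decalcifying bone and artery together.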